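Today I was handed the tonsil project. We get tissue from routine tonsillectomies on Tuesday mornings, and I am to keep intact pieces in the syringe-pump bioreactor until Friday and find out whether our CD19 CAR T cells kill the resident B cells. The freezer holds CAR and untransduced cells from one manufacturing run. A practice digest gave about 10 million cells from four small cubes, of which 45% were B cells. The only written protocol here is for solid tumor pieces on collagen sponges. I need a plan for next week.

My biggest decision is the mount. Tonsil lymphocytes are probably only loosely anchored, and with sponges I would lose them to the medium and get poorer viability. I will encase the pieces in 0.5% agarose instead.

My first worry is that the pores should be too fine for T cells. Nevertheless, circulating CAR T cells do arrive in small numbers and deplete B cells within about two days. Whether they use gaps or cross the gel is unknown, but I have no reason to unwrap the tissue.

On Tuesday I will cut four 3 mm cubes for each chamber and analyze matched pieces fresh. Each foursome goes into 300 µL of agarose at 40 °C, without sponges. Once set, the gel sits between the adaptors in 10 mL of medium. The pump will push and pull 3 mL at 1 mL/min, resting five seconds between strokes. I will keep the flow, as static culture seems worse, and skip extra cytokines and basement membrane extract.

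On Wednesday, at 24 hours, I will add CFSE-labeled CAR cells to one chamber's medium and labeled untransduced cells to its partner. A 1:1 dose is total tissue cells times B cell fraction. That makes 4.5 million from the practice figures, though I must recount for each tonsil.

On Friday, two cubes per chamber go to Annexin V/DAPI flow cytometry with lineage markers, and two go to sectioning. Killing means fewer live B cells than in the untransduced partner. Entry needs its own measurement in sections, because flow also counts cells clinging outside. I will calculate retention as tissue cells/(tissue cells + medium cells) and normalize viability and subsets to Tuesday's baseline.

Tonsil survives less well than lymph node, and natural killer cells may dwindle. The evidence is slim, so my first run will include a sponge chamber to gauge the benefit.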